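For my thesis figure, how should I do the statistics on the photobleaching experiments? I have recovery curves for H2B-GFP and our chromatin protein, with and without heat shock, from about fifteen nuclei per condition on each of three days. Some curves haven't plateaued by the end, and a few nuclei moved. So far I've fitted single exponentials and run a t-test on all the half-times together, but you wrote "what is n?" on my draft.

Your n is three, the number of independent experiments. Nuclei from one day share a culture and a heat shock, so pooling them as 45 replicates overstates your certainty. You can probably fix this without new imaging.

1. Register the moving nuclei, and exclude those that left focus, applying one rule to all conditions and reporting the numbers lost.
2. Subtract background, correct for imaging bleaching using whole-nucleus intensity, and scale prebleach to one and the first postbleach frame to zero.
3. Don't report half-times for curves that haven't plateaued, because the fit can't separate slow recovery from an immobile fraction. H2B takes hours to exchange, so this is expected. Use recovery at one fixed, late time for all curves, adding half-times only where the plateau is clear and the residuals look random.
4. Average nuclei within each day and condition, then run a paired t-test on the three control and heat shock pairs. To claim that your protein responds differently from H2B, compare their daily heat shock differences directly. A mixed model accounting for day and dish is a reasonable alternative.
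5. Show mean curves, plus individual nuclei as faint dots with daily means overlaid. Report the effect with its 95% confidence interval.

In the legend, write "n = 3 independent experiments, about 15 nuclei per condition in each."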